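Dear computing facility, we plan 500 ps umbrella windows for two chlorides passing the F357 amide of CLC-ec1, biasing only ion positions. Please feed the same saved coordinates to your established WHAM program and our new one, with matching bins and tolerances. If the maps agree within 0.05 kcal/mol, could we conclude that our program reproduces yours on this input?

Dear colleagues, short windows can leave a slow, unbiased motion out of equilibrium, distorting any map that depends on it. In this protein, the F357 side chain acts on chloride through its backbone, and its infrequent flips can erase the stable two-ion state. A study of binding would therefore need a map for each restrained rotamer and torsional profiles at fixed occupancy.

Your question, however, concerns two programs reading identical samples. Any distortion reaches both equally, and correct implementations should return the same map regardless. So yes, that agreement would support your conclusion. Run the windows as planned and send the coordinates, window centres and force constants. We will align the energy zeros and compare bin by bin.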